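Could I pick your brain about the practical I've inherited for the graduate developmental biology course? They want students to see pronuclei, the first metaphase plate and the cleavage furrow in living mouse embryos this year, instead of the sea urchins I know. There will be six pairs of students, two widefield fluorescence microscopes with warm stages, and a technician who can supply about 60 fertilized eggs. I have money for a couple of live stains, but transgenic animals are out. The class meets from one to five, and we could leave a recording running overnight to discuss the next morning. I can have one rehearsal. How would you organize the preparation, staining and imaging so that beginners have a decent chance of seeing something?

I would have students find pronuclei and look for metaphase during class, and rely on the overnight recording for the furrow. Timing is the main difficulty, because mouse zygotes are much less synchronous than urchins and usually divide about 30 to 34 hours after hCG.

1. Ask the technician about giving hCG around 8 am the previous day, with the light cycle and mating shifted to suit. A conventional midday injection puts most divisions after class.
2. Have the eggs collected that morning, cleared with hyaluronidase and held in equilibrated KSOM under oil at 37°C and 5% CO₂.
3. Buy SPY555-DNA and SPY650-FastAct, checking your filters first. Stain from 11 am at 1:2000 and 1:1000 respectively, and leave the dyes in. Actin may be faint, but pronuclei and furrows show well in transmitted light.
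4. Give each pair six embryos, preloaded in a glass-bottomed dish in warm M2 with dyes under oil, since beginners lose embryos when pipetting. Reserve 16 for overnight and eight as unstained incubator controls.
5. Rotate three pairs per microscope in 15-minute turns, focusing in transmitted light at 20× or 40× and taking only brief fluorescence snapshots. When pronuclei vanish, flag that embryo for everyone, as metaphase should follow in about an hour.
6. Start recording by five with reserved embryos that have not divided. Take transmitted light images every five minutes and five fluorescence planes every ten, using low power and 2×2 binning.

Overnight KSOM needs CO₂ as well as warmth. Without a gassed stage, test a sealed, pre-gassed chamber or use M2 under oil, which is less dependable.

Run the rehearsal at the real clock times, measure the temperature in a drop, and note when divisions happen so you can adjust the hCG. Have the technician remove the zona from a few eggs before staining, with brief acid Tyrode's and an immediate wash, as this can make the DNA signal much brighter. The gain is uncertain and the eggs become sticky and fragile, so adopt it only if the intact ones are too dim and the zona-free ones still cleave, and set exposures for whichever you use. If imaged embryos cleave less often than controls, halve the dye and light. Keep that movie as your backup, and fix a few metaphase embryos for DAPI staining so everyone sees a plate.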